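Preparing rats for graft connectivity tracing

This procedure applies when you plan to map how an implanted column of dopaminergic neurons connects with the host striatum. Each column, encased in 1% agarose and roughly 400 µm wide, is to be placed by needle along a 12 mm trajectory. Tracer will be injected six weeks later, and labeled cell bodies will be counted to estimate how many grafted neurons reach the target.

Interpreting the counts requires a graft that arrived in its intended shape. Even careful delivery through an open needle occasionally compacts the cell aggregate and leaves axons wavy in rat brain, a finding based on limited descriptive histology.

1. Close one end of a 2 cm piece of Isoplast 2510 tubing (559 µm bore, 686 µm outside) in an electric bag sealer. This will cover the tip, possibly protecting the graft by keeping tissue out.
2. Shorten the seal to 0.5 mm and nick it three times along the tubing's axis, so that it vents and tears readily.
3. Load the needle (420 µm bore, 534 µm outside), fit the cover, and mount it on the stereotactic syringe. Covered grafts show no visible compaction, although the few histological observations lack a parallel comparison.
4. Incise the dura to admit the tip, then lower to the target.
5. Secure the needle and lift the cover with forceps, so that the seal opens only at depth.
6. Brace the plunger with a stationary arm and raise needle and cover together, leaving the column in position for tracing.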